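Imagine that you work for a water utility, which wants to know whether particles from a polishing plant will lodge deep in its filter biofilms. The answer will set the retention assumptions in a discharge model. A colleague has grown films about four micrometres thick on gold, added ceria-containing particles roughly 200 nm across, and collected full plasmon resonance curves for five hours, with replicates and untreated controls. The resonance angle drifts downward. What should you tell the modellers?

A quick report of "no deep retention" could leave buried particles out of their model. As a biofilm loosens, the angle can sink for some eight hours even while particles arrive. So look at how shallow the dip becomes, because scattering near the gold lifts its floor. Fit the minimum reflectivity without rescaling, take its change since injection, and subtract the untreated change. A lasting increase beyond replicate variation suggests penetration. Don't count on the weak waveguide feature, which may disappear. Then check depth by confocal microscopy, since a rearranging film can also lift that floor.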